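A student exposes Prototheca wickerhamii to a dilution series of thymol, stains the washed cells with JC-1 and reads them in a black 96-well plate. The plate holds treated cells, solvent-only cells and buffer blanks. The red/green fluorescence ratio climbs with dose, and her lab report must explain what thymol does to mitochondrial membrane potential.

**1. Has she shown hyperpolarization?**

No. In this species, even the depolarizing agent CCCP can raise the ratio. Her increase suggests at most a mitochondrial disturbance of unknown direction.

**2. What should her next plate include?**

She needs identically stained CCCP wells, because evidence for the reversal is limited and comes from cytometry. After subtracting unstained-cell background, she divides each red/green ratio by the solvent ratio.

**3. When can she name a direction?**

She can once CCCP gives clearly less than 1 and another uncoupler-validated probe agrees. Flipping the scale is unjustified, since JC-1 might not be tracking potential.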